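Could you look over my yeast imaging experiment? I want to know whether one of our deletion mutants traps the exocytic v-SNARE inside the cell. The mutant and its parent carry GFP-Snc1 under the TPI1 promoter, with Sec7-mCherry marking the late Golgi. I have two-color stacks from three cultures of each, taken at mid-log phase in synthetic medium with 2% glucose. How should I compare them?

Most people would start by comparing surface and internal GFP-Snc1, and that is the right approach here. Snc1 becomes misleading when it is weakly expressed and cells are starved in acetate, because it turns diffuse while Snc2 still labels compartments. Starvation can also strip peripheral proteins from the Golgi, which would put Sec7 in doubt. Your cells were growing in glucose with the standard, strongly expressed recycling reporter, so keep both markers.

1. Hide the strain names and select cells with similar bud sizes.
2. Confirm that the parent shows the usual bright bud membrane.
3. Subtract background, then divide plasma membrane GFP by whole-cell GFP for each cell.
4. Score the share of internal GFP puncta that coincide with Sec7.
5. Average within each culture, and compare strains with cultures as your replicates.

A lower surface fraction with more internal signal would be consistent with impaired recycling, although a secretion defect can look similar. Check that total fluorescence is comparable between the strains before interpreting the shift.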